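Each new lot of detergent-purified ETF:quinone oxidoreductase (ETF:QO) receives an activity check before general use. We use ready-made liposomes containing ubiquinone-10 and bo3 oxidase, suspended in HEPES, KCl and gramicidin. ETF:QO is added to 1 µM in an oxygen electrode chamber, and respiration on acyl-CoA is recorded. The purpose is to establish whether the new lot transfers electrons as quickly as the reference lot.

1. Confirm the buffer composition. ETF:QO needs incorporating before detergent removal when vesicles must make ATP, because late addition can weaken the proton gradient. This buffer contains gramicidin and the check needs no gradient, so direct addition is appropriate.
2. Pipette ETF:QO onto the finished vesicles as usual, since it binds membranes spontaneously.
3. Add ETF and dehydrogenase, record a baseline, and start with acyl-CoA. Subtract the baseline to isolate substrate-dependent oxygen uptake.
4. Compare lots under identical conditions, confirming that the rate depends on ETF:QO concentration so that differences remain visible.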